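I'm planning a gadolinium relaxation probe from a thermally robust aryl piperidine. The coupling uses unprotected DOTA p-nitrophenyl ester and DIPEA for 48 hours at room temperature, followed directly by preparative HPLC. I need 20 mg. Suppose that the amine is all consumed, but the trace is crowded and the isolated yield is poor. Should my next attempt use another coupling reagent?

**Best answer:** Changing reagent assumes that every unwanted peak represents a failed reaction. A chromatogram only shows that things differ, though, and says nothing about whether the difference is permanent. One product bearing different numbers of a detachable group can look like several unrelated by-products.

That can happen in your coupling, for reasons that remain unknown. The piperidine acquires its DOTA, but the chelator may hold up to three additional p-nitrophenyl groups, presumably as esters. Direct HPLC would discard these molecules and make a successful coupling look poor.

Keep the reagent for now, and examine the next crude mixture by LC-MS. The product is 386.18 heavier than your amine, and each extra group adds 121.02, or 60.5 in m/z for doubly charged ions. If you find that ladder, heat the mixture, with its DIPEA still present, at 70 °C for 3 hours to convert the adducts into product. Reanalyse, and if any persist, continue with hourly checks, stopping if degradation appears. Purify once the ladder has collapsed into the product peak.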